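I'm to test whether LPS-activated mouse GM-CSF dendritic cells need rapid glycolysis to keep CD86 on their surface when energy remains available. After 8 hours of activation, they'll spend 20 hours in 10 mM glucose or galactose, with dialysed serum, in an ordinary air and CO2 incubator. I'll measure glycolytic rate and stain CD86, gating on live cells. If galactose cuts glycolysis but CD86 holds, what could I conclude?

Dead cells bind antibody indiscriminately, but the live gate deals with that. What gives me pause is reading "no change" after closing just one supply line, since a second line can hide a dependence. In galactose these cells increase respiration, keeping the energy sensor AMPK off and mTORC1 on. Anyone treating that as starvation would miss mTORC1's response to low glucose.

That error requires the swap to be standing in for an energy shortage, though. My question specifies that energy remains available, and restricting glycolysis on those terms is just what galactose does in these cells when they have oxygen. Twenty hours is also well within the three days for which they stay viable.

I'll use 10 mM galactose as planned. If CD86 holds, I'll conclude that maintaining it over this period doesn't require rapid glycolysis while energy is supplied.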